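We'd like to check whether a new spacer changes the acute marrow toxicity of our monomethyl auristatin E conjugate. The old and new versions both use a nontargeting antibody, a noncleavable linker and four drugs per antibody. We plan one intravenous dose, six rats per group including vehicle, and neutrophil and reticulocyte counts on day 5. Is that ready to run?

A linker comparison with just one early sample makes me ask whether a slower difference could be hiding beyond it. An effect that hasn't arrived yet gives the same reading as one that never will.

With this payload, the candidate would be injury from neutrophil proteases cutting the linker. That seems to build with repeated exposure, so a cleavable linker and an equally hydrophobic resistant one can look alike after one injection. Separating them calls for four weekly doses and readings on days 22 to 29.

But that requires a linker the proteases can cut, and both of yours are noncleavable. There is no difference in cleavage waiting to emerge, and your sample falls within the normal window for acute suppression. Run it as written, with one dose and day 5 counts against vehicle.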